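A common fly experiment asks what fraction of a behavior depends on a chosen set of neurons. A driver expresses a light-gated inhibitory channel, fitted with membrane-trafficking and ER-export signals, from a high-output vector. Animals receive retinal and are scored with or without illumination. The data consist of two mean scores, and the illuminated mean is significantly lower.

Reporting the fractional drop straight away can understate the neurons' role, because it assumes that the unlit channel does nothing.

Write the normal score as C = R + A, where A depends on the neurons and R does not. Suppose the unactivated construct removes a fraction f of A. The unlit score is U = R + (1 − f)A, and complete silencing gives L = R. Thus U − L = (1 − f)A. Light still has an effect whenever f is below one, so significance cannot establish that f is zero.

You therefore need C, measured in driver-only and effector-only controls. If U differs from C, exclude stray light, close any bistable channel, and retest. If the gap persists, reduce expression. Report (U − L)/U once baseline, inhibition and recovery are satisfactory.

Because f depends on the protein, starting vectors differ. Use 5xUAS for Aion with these signals, since it can suffice where 20xUAS impairs the baseline. Use validated 20xUAS lines for KCR1. No general threshold is known, so measure C for every driver.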